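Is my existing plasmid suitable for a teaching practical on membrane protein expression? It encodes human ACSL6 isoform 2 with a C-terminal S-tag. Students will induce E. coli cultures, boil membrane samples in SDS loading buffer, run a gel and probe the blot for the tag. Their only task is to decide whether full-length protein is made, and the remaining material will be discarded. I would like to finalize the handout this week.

**Best answer:** Yes, that plasmid suits the job.

The time to worry about this construct is when someone wants enzyme rates from it. In E. coli membranes at 5 μM oleate, isoform 2 with a C-terminal S-tag is roughly tenfold less active than with an N-terminal hexahistidine tag. Labs differ in what they find, so anyone measuring kinetics should start with the N-terminal tag and check it against untagged enzyme.

Your students, however, are boiling their samples and looking only for a band. Nothing they conclude depends on how fast the protein makes acyl-CoA. A C-terminal tag is actually helpful here, because it is translated last. A tagged band at the expected size is good evidence that the ribosomes reached the end of the coding sequence.

Include a molecular weight ladder and an empty-vector lane, and have the students compare the band with the predicted mass of the fusion. Ask them to word their conclusion in terms of full-length expression. Keep the plasmid and print the handout.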